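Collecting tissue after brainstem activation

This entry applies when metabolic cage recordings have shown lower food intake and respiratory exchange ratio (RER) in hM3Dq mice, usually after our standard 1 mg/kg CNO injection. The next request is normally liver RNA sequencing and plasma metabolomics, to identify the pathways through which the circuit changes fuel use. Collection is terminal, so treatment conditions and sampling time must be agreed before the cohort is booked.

Tissue profiles arise from the animal's entire state at collection. Strong brainstem activation can cause torpor-like suppression, so sampling at the deepest RER trough may mostly reveal the consequences of cooling.

1. Titrate before collecting, using vehicle and 0.03, 0.1, 0.3 and 1 mg/kg in acclimated mice. Receptor-negative tissue cannot control for suppression caused by the circuit.
2. Record hourly energy expenditure, plus body temperature before dosing and 2 and 24 hours later. RER can remain low well after a brief metabolic dip has passed.
3. Adopt the lowest effective dose that preserves expenditure and temperature, because this determines what the profiles mean. Around 0.03 mg/kg is plausible but thinly supported, so verify each preparation.
4. Withdraw food from all groups an hour before daytime dosing, since unequal eating alters fuel use. Collect when RER lies below the vehicle plateau.
5. Analyse any high-dose tissue separately. If no dose preserves both measures, the pathways found cannot be assigned specifically to fuel selection.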